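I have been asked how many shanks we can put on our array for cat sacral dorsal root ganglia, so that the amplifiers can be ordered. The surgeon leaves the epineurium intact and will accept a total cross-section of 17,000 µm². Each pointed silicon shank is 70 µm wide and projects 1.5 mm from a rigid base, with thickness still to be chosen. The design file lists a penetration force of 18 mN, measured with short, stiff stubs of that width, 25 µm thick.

The count depends on thickness, and thickness depends on what holds the tip. The usual pinned-tip calculation, K = 0.7, gives 13 µm and eighteen shanks. But a ganglion is round, tough and mobile. Even a sharp point can skate, or catch and roll the tissue, so shanks with a severalfold margin on paper can buckle. I need fixed-free conditions, K = 2, as my baseline, which means about eight times the bending stiffness.

With force F, length L, width w and E = 169 GPa, t = [12F(KL)²/(π²Ew)]^(1/3) comes to about 26 µm. That allows only nine shanks.

The margin for force scatter and fabrication comes on top. If I choose a factor of two in load, I need about 32 µm, leaving seven. Thicker shanks take more force to insert, so I must remeasure F and recalculate.

I will report seven at most. Evidence for this rule is limited, and performance right at the threshold is untested, so before we order I will record force and video during repeated insertions into fresh ganglia.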